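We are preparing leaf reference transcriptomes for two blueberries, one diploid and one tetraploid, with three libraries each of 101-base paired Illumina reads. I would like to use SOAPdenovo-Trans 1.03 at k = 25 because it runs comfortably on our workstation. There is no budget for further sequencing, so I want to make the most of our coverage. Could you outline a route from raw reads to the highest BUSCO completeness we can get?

The standard way to protect coverage is to trim as little as possible, but here that saves reads at the expense of genes. With your assembler and data, light Skewer trimming delivers about half the BUSCO genes that strict Trimmomatic trimming does, at both ploidy levels. I would proceed as follows.

First, put the raw reads through Rcorrector without changing its defaults. This tends to improve completeness, though it cannot stand in for trimming. Store the untouched files as well. You will need them if you later compare variants between the plants, since correction may remove real ones.

Second, run Trimmomatic with adapter clipping ahead of SLIDINGWINDOW:4:15 and MINLEN:30. The window cuts a read where the mean quality of four bases falls below 15, and the length filter drops reads shorter than 30 bases. Getting this stage right matters more than anything else in your read preparation. You may lose close to a quarter of what you paid to sequence, and you should leave the settings alone when you do.

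Third, assemble the retained reads for each plant and score them with BUSCO. Include all three libraries, because more libraries recover more genes. Build one assembly from pooled reads and another by merging the three individual assemblies. Pooling can lose some genes and merging can add redundancy, so compare the missing and duplicated BUSCO counts.

Finally, repeat the assembly at k = 21 and with multiple k-mers, and borrow computing time for a Trinity comparison. Trinity's large advantage at k = 25 does not hold everywhere. On strictly filtered reads, these alternatives can catch or overtake it in completeness, although combining k-mers sometimes reduces contiguity and accuracy.

Should you move to Trinity or Trans-ABySS, use light trimming for its usual small gain in genes. For your SOAPdenovo-Trans runs, correct first and trim strictly.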